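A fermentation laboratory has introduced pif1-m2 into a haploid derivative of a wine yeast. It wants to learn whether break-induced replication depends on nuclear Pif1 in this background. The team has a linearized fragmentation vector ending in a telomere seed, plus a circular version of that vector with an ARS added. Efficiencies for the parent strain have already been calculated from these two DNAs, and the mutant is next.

**1. What is wrong with dividing by the circular version's colonies, as usual?**

That circle retains the seed, so it may yield few or no pif1-m2 transformants despite needing no repair. The ratio would be inflated or undefined.

**2. What should replace it?**

Use a seed-free CEN/ARS plasmid with the same marker. Divide linear-vector colonies by its colonies, correcting for fractions plated. Pilot both circles, since the evidence covers only one vector in S288C.

**3. Can the parent's existing values be reused?**

They cannot, because changing controls shifts the ratios. Remeasure the parent with the seed-free plasmid.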